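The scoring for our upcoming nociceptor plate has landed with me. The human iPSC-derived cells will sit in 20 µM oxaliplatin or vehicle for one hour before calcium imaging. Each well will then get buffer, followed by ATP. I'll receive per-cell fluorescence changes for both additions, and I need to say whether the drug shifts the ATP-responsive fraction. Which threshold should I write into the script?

Oxaliplatin at 20 µM makes me pause. In one line of these neurons, 24 hours at that concentration leaves some cells responding to plain buffer. Their signals enlarge the buffer mean and SD, and any agonist responses under the resulting threshold are lost. That would call for a calibrated upper limit on the threshold and a separate count of buffer-responsive cells.

Our exposure lasts just one hour, though, and a one-hour exposure doesn't produce the effect. Whatever lies behind the longer treatment's buffer responses, I have no reason to build in a correction for them.

I'll screen the recordings for drift and movement as I always do. For each well, the script will calculate the mean and SD of the buffer changes, flag cells whose ATP change is greater than mean + 3 SD, and return their share of the total. If a well is technically noisy, its higher threshold is appropriate, and forcing it down would invite false positives. I'll use the ordinary rule for both groups.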